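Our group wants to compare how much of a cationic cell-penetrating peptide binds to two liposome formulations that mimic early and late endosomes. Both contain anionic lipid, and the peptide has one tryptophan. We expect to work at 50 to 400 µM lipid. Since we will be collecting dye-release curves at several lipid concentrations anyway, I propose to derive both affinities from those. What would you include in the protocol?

I would add tryptophan spectra and a small centrifugation test. For L18W-PGLa on POPE:POPG, dye release gives partition coefficients up to some eight times the spectral ones. Should anything similar occur in your liposomes, the comparison could depend on your choice of assay.

Confirm that binding shifts the emission. Then equilibrate dye-free samples for an hour, excite at 280 nm while stirring, and remove the liposome background. Fit two log-normal bands, locking the free band's position and width to those of a standard in buffer. The free amplitude relative to the standard, times the standard's concentration, gives unbound peptide, and the rest counts as bound. Repeat over your peptide and lipid ranges rather than assuming a constant coefficient.

Before scaling up, spin the liposomes out of two or three mixtures per formulation and assay the supernatants. Match concentrations, buffer, temperature and time across all three methods, and measure recovery without lipid.

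I would give up my preference for spectra if the corrected supernatants held clearly less or more peptide than the spectra predict, and would then rely on centrifugation. Short of that, compare the formulations by their spectra and call the affinities apparent.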